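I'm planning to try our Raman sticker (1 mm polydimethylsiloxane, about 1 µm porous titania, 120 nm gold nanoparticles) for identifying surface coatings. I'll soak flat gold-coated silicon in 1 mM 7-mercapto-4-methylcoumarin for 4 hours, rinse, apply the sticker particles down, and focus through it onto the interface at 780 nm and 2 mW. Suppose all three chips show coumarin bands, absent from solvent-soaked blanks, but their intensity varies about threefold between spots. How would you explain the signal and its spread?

Your soak and rinse should leave roughly a monolayer of coumarin bound to the gold through sulfur. The bands' absence from solvent-soaked blanks argues against the silicone, titania or particle residues being their source, so the question is what makes so little material visible.

You might wonder whether the chip's gold provides the enhancement by itself. Smooth gold gives very little, because direct illumination does not efficiently excite its surface plasmons. It would need pronounced roughness or an island structure to rival the particles, and a nonresonant monolayer on flat gold at 780 nm and 2 mW should be barely detectable at best. The gold does help once the sticker is applied, since a 120 nm particle close to it couples to its mirror image and concentrates the field in the gap where your molecules sit. That enhancement still depends on the sticker.

Patchy coumarin coverage could also contribute to the spread, but four hours at 1 mM should bring clean gold near saturation, making threefold differences in coverage unlikely. By contrast, a nanometre or two of extra separation can change gap enhancement substantially, and a porous titania film will not press every particle equally close. The number and clustering of particles within the focus will vary too.

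I would explain the signal as surface-enhanced Raman scattering from the coumarin monolayer, produced by the sticker's particles and helped by coupling to the underlying gold. The threefold spread most likely reflects contact and hot-spot variation, with some contribution from focusing through the silicone. It is compatible with identifying the coating by band positions, but should not be read as a coverage map. A spectrum from an uncovered area would confirm the sticker's contribution, and you should expect weaker signals on nonmetallic surfaces.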